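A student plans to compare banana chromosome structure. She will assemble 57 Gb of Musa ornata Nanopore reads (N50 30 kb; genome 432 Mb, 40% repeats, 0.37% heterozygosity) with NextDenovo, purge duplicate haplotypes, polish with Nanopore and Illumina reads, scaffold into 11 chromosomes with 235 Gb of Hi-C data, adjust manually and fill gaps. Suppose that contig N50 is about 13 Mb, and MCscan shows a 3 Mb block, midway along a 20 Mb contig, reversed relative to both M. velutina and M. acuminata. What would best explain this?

NextDenovo builds contigs from overlapping long reads, and Hi-C then orders and orients those contigs into chromosomes. False inversions arise most readily at that second step, when a whole contig is placed backwards, so their boundaries coincide with contig ends. This block lies inside a contig, with roughly 8.5 Mb of continuous sequence on either side, so a scaffolding flip cannot explain it.

The assembler itself would have had to make wrong joins at both boundaries, for example across long, nearly identical inverted repeats. With about 130-fold coverage, a 30 kb read N50 that exceeds most individual repeats, and low heterozygosity, that is unlikely. A 3 Mb error should also stand out in such deep Hi-C data during manual adjustment.

The best explanation is a real inversion of about 3 Mb in the sequenced M. ornata plant. Because M. velutina and M. acuminata share the opposite orientation, theirs is probably ancestral, and the inversion most likely arose in the M. ornata lineage.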